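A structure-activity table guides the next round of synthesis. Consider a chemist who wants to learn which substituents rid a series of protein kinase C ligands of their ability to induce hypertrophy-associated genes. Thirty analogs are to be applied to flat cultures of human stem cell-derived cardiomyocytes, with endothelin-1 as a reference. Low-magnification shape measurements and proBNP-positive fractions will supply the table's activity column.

Confirm every apparently inactive analog by quantitative PCR before interpreting its substituents. Treat for 24 hours, normalize NPPA and NPPB to ACTB and 18S, and compare with vehicle over independent differentiations. Either gene may respond alone.

In at least one human line, ligands of this class can induce these transcripts roughly two- to fivefold without detectably altering such images, although endothelin-1 registers clearly. A substituent could thus be credited with removing activity that remains. Build the activity column from both transcripts, and choose the next analogs from that column.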